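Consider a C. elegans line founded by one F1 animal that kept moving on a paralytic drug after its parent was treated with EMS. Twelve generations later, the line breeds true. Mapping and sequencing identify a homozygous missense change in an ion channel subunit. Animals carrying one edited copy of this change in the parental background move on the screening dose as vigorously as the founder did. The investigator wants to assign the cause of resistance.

The usual approach assumes one dominant allele and looks among the established line's homozygous variants, which can miss a gene when the founder was an F1. Such a founder may survive because it is heterozygous for two recessive mutations in one pathway. If one suffices once homozygous, the other becomes dispensable, and selfing tends to remove it if its homozygotes are dead or sterile. Finding it then requires sequencing the earliest stock and retaining heterozygous calls.

The deciding question is whether one copy of the known allele accounts for the founder. Here it does. The edited animals carry none of the other EMS mutations, yet as heterozygotes they match the founder at the dose used in the screen. Nothing remains for a second mutation to explain, so a partner search is unnecessary.

Proceed with the ordinary analysis. Report the missense change as a dominant cause of resistance, present the mapping and the edited heterozygotes as the evidence, and go on to study how the substitution alters the channel.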